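A glowing neuron in the neocortex of a G42 mouse fires spikes less than half a millisecond wide. Move your electrode to the piriform cortex, which handles smell, and the glowing cells give broad spikes at much lower rates. The same genetic label has picked out a different population.

Immunologists have similar trouble sorting dendritic cells from marrow grown with the factor FLT3L. Their usual markers also admit precursors that swallow antigen greedily, and dendritic cells get credit for the appetite. In each case, a label reaches beyond the things it was originally checked against.

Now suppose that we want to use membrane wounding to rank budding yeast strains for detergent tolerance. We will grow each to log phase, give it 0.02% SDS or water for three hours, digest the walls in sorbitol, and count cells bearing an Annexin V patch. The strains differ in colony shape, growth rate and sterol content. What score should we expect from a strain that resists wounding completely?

To answer zero, you would have to know that this label, unlike those two, marks only one thing. As it happens, untreated yeast expose phosphatidylserine at bud scars, and Annexin V binds there. Scarred mothers slip into our count as precursors slip into the sort. About half of a growing population has a scar, so a perfectly resistant strain might score tens of percent. Strains with different shares of mothers could even swap ranks.

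So stain with Annexin V for 20 minutes, then with Calcofluor white, and focus through the entire cell. Look at the shape of the chitin beneath each patch. A ring is a scar, and you exclude it. A spot marks a wound, and you keep it. Don't accept low DAPI uptake as proof of resistance either, because wounds seem to reseal rapidly unless EGTA removes free calcium. Rank the strains by the percentage of cells with a patch outside scars, each against its own mock sample.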